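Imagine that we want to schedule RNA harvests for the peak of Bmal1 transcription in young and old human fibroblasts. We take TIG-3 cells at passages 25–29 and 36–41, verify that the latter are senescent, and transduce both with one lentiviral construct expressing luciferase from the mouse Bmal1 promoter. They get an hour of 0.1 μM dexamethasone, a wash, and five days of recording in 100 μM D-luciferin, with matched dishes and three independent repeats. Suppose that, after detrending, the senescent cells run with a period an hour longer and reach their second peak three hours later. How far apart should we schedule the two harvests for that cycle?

We should schedule the harvests about three hours apart, taking the young cells first, with both times counted from the dexamethasone pulse.

The second peak is the event that we want to sample, and we have measured its displacement directly. The longer period of the senescent cells has already contributed to that three-hour delay, so we do not add another hour for it. We would need the period difference if we moved to a later cycle, expecting a gap of roughly four hours at the third peak.

We might wonder whether light is a fair guide to transcription, since luciferase message must accumulate and be translated, and both message and enzyme take time to decay. Luminescence therefore peaks after promoter activity, by roughly a few hours. For this to upset our spacing, however, the lag would have to differ substantially between the cultures. Both make the same transcript and enzyme from the same construct under matched conditions, so most of the lag cancels. A modest difference in turnover would shift the peak by perhaps a fraction of an hour, and the top of a circadian wave is broad: an hour from the crest, a 24-hour cosine has fallen by only about 3% of its amplitude. Nor does a difference in transduction efficiency matter, since it changes the height of the trace without moving its peak.

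We therefore treat the harvest dishes just as we treated the recorded ones, and bring both collections forward from their respective luminescence peaks by the same allowance for reporter lag. If, for example, this puts the young harvest at 44 hours after the pulse, we collect the senescent cells at 47 hours.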